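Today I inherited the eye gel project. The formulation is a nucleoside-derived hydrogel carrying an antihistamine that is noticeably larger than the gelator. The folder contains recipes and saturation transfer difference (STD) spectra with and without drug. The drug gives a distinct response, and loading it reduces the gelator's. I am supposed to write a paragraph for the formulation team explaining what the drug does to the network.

The usual reading would be that drug displaces gelator and weakens the gel, but that borrows a protein's fixed binding sites, which fibres lack. My drug could be adding to the solid. Its size does not exclude that, and neither does its exchange, since the gelator exchanges too. Tighter binding and a bigger free pool can both depress gelator STD, leaving stiffness free to rise, fall or hold.

So I need an inventory. I will hold gelator concentration constant, let both gels mature until intensities stop changing, and run fully relaxed proton spectra against a coaxial standard. One minus visible over total concentration gives me the solid fraction.

I also need carbon-13 cross-polarisation magic angle spinning spectra, taken wet so that I do not precipitate the drug myself. If I see broad drug peaks and more solid gelator, I will propose co-assembly with possible stiffening. If drug peaks are absent, I will consider surface contact. If dissolved gelator increases, I will expect softening. Precedent is slim, so my paragraph waits for rheology.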